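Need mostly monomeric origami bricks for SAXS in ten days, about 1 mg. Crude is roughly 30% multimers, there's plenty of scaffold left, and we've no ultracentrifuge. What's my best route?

I'd spend three days finding a fold that gives fewer multimers, then refold at scale and PEG precipitate. You have the scaffold, and separating a milligram of monomer from dimer is slow and wasteful. PEG removes staples but keeps multimers, so the fold has to be clean first.

Bricks usually stick together by blunt-end stacking. Refold without the helix-end staples, or use versions with four or five T overhangs, ordered today. Screen 10 to 20 mM MgCl2 at 20 nM scaffold with fivefold to tenfold excess staples, using 15 minutes at 67 °C, 65 to 58 °C at 30 minutes per degree, then down to 44 °C at an hour per degree. Folding can finish early, and further warm time seems to add multimers, so move replicate tubes to ice after the 58, 53 and 48 °C steps. Compare them on a gel and use the shortest programme that folds fully, confirmed by TEM if you can.

Meanwhile, dilute some crude to 5 mM MgCl2, warm it at 40 °C for an hour and run it on a low-magnesium gel. If the multimers fall apart, a buffer exchange may rescue your existing batch. If they persist, they may be linked by staples, so try folding at 10 nM.

For a full-length M13 brick, 1 mg is about 200 pmol. Fold twice that, or 20 mL at 20 nM, in PCR plates at the well volume you screened, and cool quickly to 4 °C. Mix 1:1 with 15% PEG 8000 and 500 mM NaCl in folding buffer, spin at 16,000 g for 25 minutes at room temperature, and repeat once. Redissolve overnight in buffer with about 5 mM MgCl2, provided the brick tolerated that in your test.

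If the screen fails by day four, try size exclusion on Sephacryl S-500 and keep the late side of the origami peak, expecting overlap and substantial losses. Agarose extraction separates better but is laborious at this scale. Ask now whether your facility offers in-line SEC-SAXS with a suitable column.

Aim to finish by day eight and run a gel after a night at the final concentration, since multimers can return. Dialyse out residual PEG, save the dialysate as your blank, and measure a dilution series to reveal any association.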